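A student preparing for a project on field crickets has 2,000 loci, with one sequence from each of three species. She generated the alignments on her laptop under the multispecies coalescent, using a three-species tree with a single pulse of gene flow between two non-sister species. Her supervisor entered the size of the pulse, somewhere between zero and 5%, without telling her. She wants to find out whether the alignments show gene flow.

**When does a three-species bpp test need checking against larger sets?**
It needs checking when a weak signal from single sequences could depend on omitted species or unmodelled gene flow.

**Could that happen here?**
No. She generated the data from these three species and one pulse, so her model omits nothing.

**How should she proceed?**
She should fit that model with a uniform prior on introgression probability φ, compute B ≈ Prior(φ<0.01)/Posterior(φ<0.01), and check at 0.001. B>100 supports gene flow. An intermediate value simply means the data are inconclusive.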